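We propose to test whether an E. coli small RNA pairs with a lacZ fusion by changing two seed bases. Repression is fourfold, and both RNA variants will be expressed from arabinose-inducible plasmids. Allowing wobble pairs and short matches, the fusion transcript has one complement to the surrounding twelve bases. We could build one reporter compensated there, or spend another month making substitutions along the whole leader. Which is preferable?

The argument assumes that one alteration removes just one interaction, which can fail when a part serves two purposes. A mutation used to stop the yeast origin recognition complex hydrolysing ATP, for instance, also weakens its DNA binding. In a small RNA, the equivalent is a seed that pairs with two sites on the message. Mutating it breaks both duplexes, so compensating one may give no rescue, and both must be repaired before pairing is rejected.

That requires a second matching site, and even by permissive criteria this transcript has none. I support the single compensated reporter. Assay it and the original with empty vector, wild-type RNA and mutant RNA, and look for each reporter to respond best to its matching partner.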